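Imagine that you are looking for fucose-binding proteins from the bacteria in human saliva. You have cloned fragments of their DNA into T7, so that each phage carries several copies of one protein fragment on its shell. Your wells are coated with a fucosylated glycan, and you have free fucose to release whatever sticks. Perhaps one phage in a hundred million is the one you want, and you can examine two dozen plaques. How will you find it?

Most of you would pan three times and start picking. But each round may enrich a sugar binder only fifteenfold, and fifteen cubed leaves yours at one in thirty thousand. Your plaques would show nothing useful. So count the rounds beforehand. Divide the log of the required gain in odds by the log of the gain per round. Reaching ten percent takes seven logs, and each round supplies barely 1.2. You need six rounds or more, so plan eight. Fifteen is only a rough guide, which you should test by spiking a known binder into empty phage.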